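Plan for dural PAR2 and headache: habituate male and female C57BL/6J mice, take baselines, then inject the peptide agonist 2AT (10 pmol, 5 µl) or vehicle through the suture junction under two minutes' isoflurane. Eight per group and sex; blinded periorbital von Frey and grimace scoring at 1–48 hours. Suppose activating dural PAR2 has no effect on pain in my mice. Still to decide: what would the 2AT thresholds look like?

The 2AT thresholds should track the vehicle thresholds in both sexes, staying near baseline from 1 to 48 hours. Both groups may dip briefly after injection, and grimace scores should also match.

Could 2AT lower thresholds without PAR2? Related peptides such as SLIGRL can activate Mrgpr receptors on sensory neurons and mast cells, but this generally takes roughly tens of micromolar or more. Here, 10 pmol in 5 µl is 2 µM in the syringe, and it falls further as the drop spreads and the peptide is cleared. That suits a potent PAR2 agonist and makes an off-target response large enough to separate the groups unlikely.

Needle contact, injected volume and handling are shared with the vehicle group, and two minutes of isoflurane should have worn off well before the first reading. Habituation and blinding limit drift and scoring bias.

Expect overlapping curves with ordinary scatter for eight mice per group, and no consistent treatment effect or treatment-by-time interaction.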